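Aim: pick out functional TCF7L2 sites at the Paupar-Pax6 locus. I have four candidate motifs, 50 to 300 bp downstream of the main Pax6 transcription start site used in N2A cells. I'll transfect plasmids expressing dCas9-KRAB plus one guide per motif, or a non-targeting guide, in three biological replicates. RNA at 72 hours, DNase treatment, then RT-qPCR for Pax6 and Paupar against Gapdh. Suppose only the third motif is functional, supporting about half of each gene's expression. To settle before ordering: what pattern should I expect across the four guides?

Expect all four guides to lower Pax6 relative to the non-targeting control, with no reliable sign that the third motif is special.

The reason is their position. The first 300 bp downstream of a start site is where dCas9-KRAB represses best, whatever sequence it covers. Bound dCas9 can obstruct early transcription, and KRAB recruits KAP1 and H3K9 methylation over roughly a kilobase or more. My motifs are at most 250 bp apart, so every working guide will silence the same promoter and all four sites. Knockdown could exceed the third motif's 50% contribution, and its depth will mostly reflect guide activity and transfection efficiency.

Paupar will probably also fall with all four, since each guide's repression reaches the third motif. That would look like four shared regulatory elements when there is only one, and the non-targeting control cannot expose the mistake.

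I should instead order reagents to mutate each motif in place with a few substitutions, for example by prime editing. Only the third mutation should then roughly halve both RNAs, provided all alleles are edited.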